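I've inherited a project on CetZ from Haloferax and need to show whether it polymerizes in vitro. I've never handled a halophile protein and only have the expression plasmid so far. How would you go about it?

I'd express it in E. coli, move it into molar KCl, and test for GTP-dependent pelleting, backed by EM. Haloferax proteins work in roughly 2 to 3 M potassium, and many unfold in ordinary buffers.

1. Sequence the plasmid to check the paralogue, tag and intended host. A small, cleavable tag is best, since tags can hinder assembly.
2. For a T7 vector, induce BL21(DE3) with 0.2 to 0.5 mM IPTG overnight at 18 °C.
3. Lyse in 50 mM HEPES pH 7.5, 2 M KCl and 5 mM MgCl2. Nickel affinity tolerates this salt, whereas ion exchange won't bind. Gel filter in the same buffer, discard the void peak, and freeze aliquots at 100 µM or so.
4. Preclear at 100,000 g, then incubate 10 to 20 µM protein with 2 mM GTP and 10 mM MgCl2 in 1, 2 and 3 M KCl for 20 minutes at 37 to 42 °C. Include GDP and no-nucleotide controls.
5. Spin at 100,000 to 250,000 g for 20 minutes at 37 °C and compare supernatants and pellets on a gel. Titrate protein in the best condition to estimate the critical concentration.
6. Confirm filaments by negative stain. Salt crystals spoil grids, so fix briefly with about 0.1% glutaraldehyde before rinsing.

GTP-dependent pelleting plus visible filaments makes a convincing case. Right-angle scattering is useful for kinetics, but thin filaments can give little signal in high salt, so don't treat a flat trace as a negative. If it pellets but won't scatter, titrating in PEG 8000 up to about 17% may give an endpoint signal, probably by bundling filaments. That's uncertain for CetZ, so run GDP and protein-free controls in the same PEG.

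If nothing assembles, raise the protein to 40 µM and try GMPCPP, which hydrolyses slowly. Insoluble protein can often be refolded from 8 M urea by dilution into 2 to 3 M KCl. If it stays inactive, express it in H. volcanii, which is slower but provides native folding conditions.

Potassium precipitates SDS, so desalt or TCA-precipitate gel samples, and expect this acidic protein to run somewhat above its predicted mass.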